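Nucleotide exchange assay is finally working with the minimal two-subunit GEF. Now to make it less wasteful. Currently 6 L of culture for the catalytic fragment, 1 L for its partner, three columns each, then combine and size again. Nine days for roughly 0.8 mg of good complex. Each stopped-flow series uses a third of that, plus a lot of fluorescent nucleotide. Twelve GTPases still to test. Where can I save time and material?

I'd coexpress the subunits and move the GTPase screen to a plate reader. Needing six times more culture for the catalytic fragment suggests that it folds poorly or is unstable alone, which its partner may fix.

Use a Duet vector or two compatible plasmids, tag only the catalytic fragment, and try 1 L induced overnight at 18 °C. Affinity capture washes away excess partner, so one sizing column may finish the job in about four days overall. If coexpression disappoints, mix the two cell pellets before lysis and purify them together, which still takes you from seven columns to two or three. Check the new material against your current batch, and snap-freeze single-use aliquots in 10% glycerol once you know that activity survives a thaw.

For the screen, try 20 µL reactions in black, low-binding 384-well plates, with 0.5 to 1 µM mant-GDP-loaded GTPase and 0, 10, 100 and 500 nM GEF. Start exchange with 100 µM unlabelled nucleotide. Include your known substrate, plus an excess-EDTA well for each GTPase to show that it was loaded and can give a signal. All twelve in duplicate need about 0.3 nmol of complex, or 30 µg if it is 100 kDa, so your existing prep could cover the screen before you change anything.

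To save fluorescent nucleotide, load only a few nanomoles of each GTPase and clean up on spin desalting columns. Alternatively, skip preloading and follow uptake of 1 to 2 µM mant-nucleotide, accepting a higher background. That also suits GTPases that precipitate during loading.

Reserve stopped-flow for substrates too fast for the plate even at low GEF, or for which you need saturation kinetics. For comparing specificity, the slope of observed rate against four or five subsaturating GEF concentrations gives kcat/Km and avoids the high concentrations that consume most of your protein.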